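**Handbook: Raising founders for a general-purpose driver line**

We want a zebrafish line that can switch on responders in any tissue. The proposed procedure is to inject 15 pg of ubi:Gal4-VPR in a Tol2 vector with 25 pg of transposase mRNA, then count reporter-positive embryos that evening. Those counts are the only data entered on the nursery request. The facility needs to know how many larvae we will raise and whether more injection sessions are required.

An evening count would promise tanks of founders that will never exist. Expect this mix to kill virtually every embryo by day five. Most tolerate equivalent QF-VPR, which implicates Gal4's DNA-binding domain.

1. **Rebuild with QF-VPR and QUAS responders.** Further Gal4 sessions would repeat the losses, and gentler KalTA4 is no assured remedy.
2. **Use a heat-shock promoter.** Even ubiquitous QF-VPR founders are hard to obtain and may express weakly. Start with one-hour shocks at 37°C from day two.
3. **Test 1, 3, 7.5 and 15 pg with transposase.** Follow about 100 embryos per dose, from three clutches, for deformity and death through day five. This guidance rests on one laboratory, so thresholds need checking.
4. **Inject transposase with and without a frameshifted driver.** If both are harmless, toxicity reflects the driver protein.
5. **Plan from day-five counts.** Divide larvae wanted by the healthy, positive fraction of injected embryos, adding a margin. Redesign if that fraction is negligible.
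6. **Check brightness and responder function in offspring.** Survival may favour weak drivers.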